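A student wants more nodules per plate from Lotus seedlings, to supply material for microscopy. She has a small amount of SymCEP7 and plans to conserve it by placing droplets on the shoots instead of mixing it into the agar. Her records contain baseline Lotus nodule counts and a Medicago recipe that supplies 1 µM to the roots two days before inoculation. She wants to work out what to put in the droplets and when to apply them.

Counts reflect exposure at the shoot receptor, roughly applied concentration multiplied by the fraction arriving. Bypassing the root endodermis probably raises that fraction, so concentration must fall. Overshooting matters: on Medicago petioles, 10 pM to 10 nM promotes nodulation, 100 nM appears inactive, and 1 µM reduces and delays it. Lotus responds at 10 nM, but its inhibitory threshold is unknown, so compare each tenfold step from 1 pM to 1 µM with water.

Likewise, lead time follows travel time. Roots need about 48 hours, whereas shoot dosing can start at inoculation, but should start no later.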